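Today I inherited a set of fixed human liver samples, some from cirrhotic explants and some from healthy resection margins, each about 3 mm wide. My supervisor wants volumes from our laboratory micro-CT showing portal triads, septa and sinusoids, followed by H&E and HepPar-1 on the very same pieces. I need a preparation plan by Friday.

Most people would scan unstained paraffin, and so will I, using narrow cores, long exposures, drift correction and phase retrieval. That can show cells, but labs' results conflict and liver contrast can be weak, so I'll check against sections of my pilot core.

Failing that, I'll freeze-dry fixed, unstained pieces so that air outlines the microanatomy, scan them, then rehydrate and embed for both stains. Architecture should mostly survive, though volume may drop to about 30% and length to two-thirds. With so little validation available, I'll measure shrinkage and keep a conventional control.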